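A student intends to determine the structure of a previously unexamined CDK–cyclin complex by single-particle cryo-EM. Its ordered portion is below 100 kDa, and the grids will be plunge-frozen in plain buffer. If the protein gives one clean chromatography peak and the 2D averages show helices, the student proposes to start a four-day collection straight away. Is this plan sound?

What could a hasty map get wrong? Its density could be smeared by missing views, despite pure protein and detailed averages.

Must that happen here? No. Extreme orientation bias is known in one truncated CDK11B complex, but different surfaces may behave differently.

What should the student do? Refine at least 500 movies' particles in 3D first. If coverage is inadequate, compare grids with and without 200 µM of that complex's published 21-residue "cryo-peptide", an option with no proven advantage over detergent, support films or tilting. Collect only once coverage is adequate.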